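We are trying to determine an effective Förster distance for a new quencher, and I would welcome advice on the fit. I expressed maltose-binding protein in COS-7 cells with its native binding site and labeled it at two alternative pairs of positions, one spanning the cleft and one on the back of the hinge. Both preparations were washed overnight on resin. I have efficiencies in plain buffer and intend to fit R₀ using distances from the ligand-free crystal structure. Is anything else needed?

Fitting now could build the whole opening movement into your R₀, because the true distances may be several ångströms shorter at the cleft and longer at the hinge than you assume. Mammalian cells can yield native-pocket MBP that is already closed, seemingly on an endogenous ligand. Long washes and ion exchange need not dislodge it, however easily maltose itself comes off.

Support for this is sparse and comes from HEK293T cells, so test your COS-7 material by adding maltose. Cleft efficiency should rise and hinge efficiency should fall. If both switch fully, keep these preparations.

If neither moves, remake both with W340A to loosen the pocket. Titrate the labeled proteins, expecting a Kd around 280 µM, and take the closed readings at 10 mM maltose, where [L]/(Kd + [L]) is 0.97. Measure the donor with and without quencher in each state, correcting with a construct that lacks its attachment site. Once you see opposite, saturable shifts of plausible size, fit R₀ to all four efficiencies using E = 1/[1 + (r/R₀)⁶].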